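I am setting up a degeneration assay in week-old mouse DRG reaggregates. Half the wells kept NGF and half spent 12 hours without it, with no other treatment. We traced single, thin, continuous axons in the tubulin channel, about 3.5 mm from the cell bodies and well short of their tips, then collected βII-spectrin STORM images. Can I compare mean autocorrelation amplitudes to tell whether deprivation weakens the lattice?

Yes, that comparison answers your question. Amplitude alone becomes misleading when a treatment removes spectrin from parts of an axon, as 10 µM jasplakinolide can, or when late degeneration creates gaps. Skipping the bare stretches then flatters the lattice, while including them mixes absence with disorder. Your cultures received no stabilizer, and you stopped at 12 hours with the axons still continuous. At that stage, deprivation disorders spectrin while leaving its coverage and intensity unchanged, so you do not need a separate coverage analysis. Your distal fields also avoid the proximal region, where even healthy axons may look weakly periodic.

Project the localizations onto each axon's long axis and count them in 10 nm bins. Autocorrelate consecutive 1,900 nm segments and average their curves to obtain one per axon. Subtract the trough near 95 nm from the peak near 190 nm, then compare the two groups, accounting for which axons share a culture. You can read a lower amplitude after deprivation as disassembly of the lattice in place.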